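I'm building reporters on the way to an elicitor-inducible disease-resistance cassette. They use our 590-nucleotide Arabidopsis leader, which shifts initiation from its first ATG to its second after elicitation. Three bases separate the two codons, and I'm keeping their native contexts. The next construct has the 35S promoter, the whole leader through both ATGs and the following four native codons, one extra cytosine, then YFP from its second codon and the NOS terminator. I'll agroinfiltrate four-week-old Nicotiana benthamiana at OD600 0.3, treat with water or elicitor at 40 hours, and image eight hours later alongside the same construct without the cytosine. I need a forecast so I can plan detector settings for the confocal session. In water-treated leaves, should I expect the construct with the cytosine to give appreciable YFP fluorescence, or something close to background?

I need the reading frames first. With three bases between the ATGs, the second starts six nucleotides after the first, so they share a frame. Four native codons preserve it, and without the cytosine both starts produce YFP with a short extension. Adding the cytosine puts YFP out of frame with both. Leaky scanning from the first ATG to the second therefore cannot restore fluorescence, and neither can the elicitor's shift between them.

Could ribosomes pass both and start within YFP? Its own start codon is gone, and the next in-frame methionine in standard YFP lies beyond the chromophore residues, so that product would not fluoresce. Ribosomal frameshifting is normally very rare without a slippery sequence, and I have no indication of one, or of splicing that would repair the frame.

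The long leader deserves more thought. Scanning ribosomes cross it before meeting either ATG, and plants can initiate at codons such as CTG or ACG. Such a start in YFP's new frame could give a fluorescent fusion, and 35S expression after agroinfiltration could make a weak product detectable. However, it needs a usable context and no stop codon before YFP. Assuming random sequence with equal base frequencies, stops occur about once in 21 codons, so probably only the last short stretch of those 590 nucleotides is eligible. Near-cognate starts also typically work at a few percent of ATG efficiency or less. Nothing stated points to an efficient one here, so this is a risk of faint signal and too little to predict a bright leaf.

Infiltration can raise autofluorescence, but that would not be YFP, and it matters mainly if I turn up the gain to chase a weak signal.

I expect the cytosine construct to be close to background in water-treated leaves, and I'm fairly confident, with the unseen leader sequence the main uncertainty. I would set the detector just below saturation on the brightest sample without the cytosine, hold those settings for both constructs, and include a patch infiltrated with bacteria lacking YFP to define background.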